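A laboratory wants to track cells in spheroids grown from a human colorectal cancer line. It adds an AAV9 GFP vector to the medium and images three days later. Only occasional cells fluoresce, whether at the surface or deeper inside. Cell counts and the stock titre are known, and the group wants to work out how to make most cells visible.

Most people would first shrink the spheroids. However, coverage equals the fraction of cells reached multiplied by the fraction of those that express. Surface cells are already reached and remain dark, so the second factor is low, and it depends heavily on the capsid.

AAV6 far outperforms AAV2 and AAV9 in human kidney cultures and is promising in tumour spheroids, although each line needs checking. Compare all three with matched cassettes, starting at 100,000 vector genomes per cell. After 72 hours, count positive live cells against untreated spheroids and inspect central sections.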